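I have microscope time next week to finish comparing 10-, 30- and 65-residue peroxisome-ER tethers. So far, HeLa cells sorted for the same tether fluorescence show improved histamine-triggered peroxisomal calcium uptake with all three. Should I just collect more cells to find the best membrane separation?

Use the session to add ACBD5 knockdown, since tethers that all help normal cells may differ at replacing native attachment. Image all three and a non-bridging control in both control and confirmed knockdown cells. Across separate transfections, test whether knockdown changes the differences between constructs.

Sorting cannot isolate separation, because linkers may also affect targeting and organelle placement. Measure peroxisome-associated fluorescence and peroxisome distance from the nucleus, then compare within shared ranges. Evidence for this safeguard is thin, so inspect matched and unmatched results. A winner identifies a better construct without establishing a best gap.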